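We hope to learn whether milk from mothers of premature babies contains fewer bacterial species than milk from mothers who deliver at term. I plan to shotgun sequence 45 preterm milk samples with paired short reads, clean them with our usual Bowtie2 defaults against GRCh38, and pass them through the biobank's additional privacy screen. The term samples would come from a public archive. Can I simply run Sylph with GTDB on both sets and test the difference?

A quick comparison could blame prematurity for a gap created by human read removal. In nasal data given your usual cleaning, a further strict Bowtie2 pass costs about two-thirds of the species Sylph detects, even though the community looks much the same overall. Whether milk behaves that way is unproven, so begin by measuring it.

Obtain the filter settings and references from both the biobank and the depositors. Take 5 to 10 of your samples from before the privacy screen, and realign them to T2T-CHM13 using `--very-sensitive-local` with mates unpaired. Drop any pair with a hit, run Sylph identically before and after, and compare the counts.

Most importantly, give both cohorts the same filtering history. Ideally, request the term cohort's unfiltered reads and process everything together. Otherwise, reproduce its documented procedure on your own raw reads, since nothing can restore reads missing from the archive.

Report that shared procedure with your counts. If you cannot match the processing, leave the archive out of the richness test and collect term samples yourself.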